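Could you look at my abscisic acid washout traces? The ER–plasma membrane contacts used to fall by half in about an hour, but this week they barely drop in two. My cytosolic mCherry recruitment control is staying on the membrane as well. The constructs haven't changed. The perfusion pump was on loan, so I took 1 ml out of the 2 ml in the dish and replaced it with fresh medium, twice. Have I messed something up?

Most likely it's just the wash, and that's easily fixed. Two half exchanges leave 25% of the abscisic acid, so 100 µM would only fall to 25 µM, still plenty to drive dimerisation. I can't see the traces here, but your mCherry control staying on the membrane fits leftover inducer too.

You can do this without the pump:

- Remove nearly all the medium and immediately add 2 ml of warm medium down the wall. Do this four or five times.
- Exchange again at about 5, 15 and 30 minutes to catch what leaks back out of the cells.
- Use the lowest dose that gives good contacts, so there is less to remove.
- Clamp the dish and use a syringe with tubing taped to the rim to keep your field.

Compare one dish washed this way with one given your two half exchanges. If mCherry releases and contacts halve in about an hour only after the full wash, you have your answer. If both stay stuck, check for a new stock or dilution error, and repeat with the pump. If mCherry releases but contacts linger, try dimmer cells and a shorter induction.

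This week's recruitment data should still be usable, but leave the decays out of your washout kinetics.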